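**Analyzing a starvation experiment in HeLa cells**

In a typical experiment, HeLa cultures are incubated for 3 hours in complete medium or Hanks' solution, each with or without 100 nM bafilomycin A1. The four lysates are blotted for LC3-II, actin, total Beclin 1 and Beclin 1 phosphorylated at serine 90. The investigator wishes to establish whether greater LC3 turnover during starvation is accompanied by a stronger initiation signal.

Read starvation signaling only from the drug-free lanes. With P defined as phospho-S90 over total Beclin 1, report P(starved)/P(fed). Besides blocking lysosomal degradation, bafilomycin at this dose induces S90 phosphorylation in fed cells, so a treated baseline can conceal part of the response. The size of this induction is not well defined and should be measured separately as P(fed with bafilomycin)/P(fed). N-acetylcysteine prevents it, suggesting an oxidative cause. Because support for that mechanism is limited, verify it in separate fed cultures pretreated with 5 mM for 1 hour.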